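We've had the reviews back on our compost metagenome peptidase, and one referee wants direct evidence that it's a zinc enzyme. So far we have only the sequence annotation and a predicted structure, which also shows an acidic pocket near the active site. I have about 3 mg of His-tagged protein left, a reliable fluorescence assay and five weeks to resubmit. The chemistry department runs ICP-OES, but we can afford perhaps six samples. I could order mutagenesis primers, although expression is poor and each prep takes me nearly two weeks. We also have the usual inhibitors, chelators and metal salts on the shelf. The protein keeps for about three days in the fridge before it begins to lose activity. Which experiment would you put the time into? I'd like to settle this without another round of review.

Put the time into ICP-OES, backed by a chelation and zinc rescue experiment. Together they show that zinc is both present and needed. Skip mutagenesis, since an inactive mutant wouldn't identify the metal.

- Exchange about 2 mg into Chelex-treated HEPES and NaCl, using acid-washed plastic, then check activity and concentration. His tags can bind zinc and nickel, so cleave yours if that is easy.
- Submit three 0.5 mg protein samples, two matched buffer blanks and one zinc-spiked blank. For a 40 kDa protein with one zinc, 0.5 mg digested and diluted to 5 ml gives about 160 µg/l. Confirm volumes with the facility first.
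- Request Zn, Ca, Ni, Co, Mn and Fe, and report moles per mole of protein.
- For the rescue, treat with 1 to 2 mM 1,10-phenanthroline for 30 to 60 minutes, spin desalt and assay with 0 to 20 µM zinc, comparing other metals alongside. Keep 2 mM calcium present, because the acidic pocket may hold a structural calcium.
- Strip a second small aliquot with EDTA in calcium-free buffer, desalt and add back zinc, calcium, both or neither. A peptidase can fail to recover from phenanthroline yet recover from EDTA when given both metals. This doesn't hold everywhere, so check both against a mock treatment.

Finish the activity work within three days, and start a backup prep now. If zinc occupancy is low, incubate with a slight excess, desalt and show that zinc content and activity rise together. Run one protein sample and one blank first, so you still have slots for that.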